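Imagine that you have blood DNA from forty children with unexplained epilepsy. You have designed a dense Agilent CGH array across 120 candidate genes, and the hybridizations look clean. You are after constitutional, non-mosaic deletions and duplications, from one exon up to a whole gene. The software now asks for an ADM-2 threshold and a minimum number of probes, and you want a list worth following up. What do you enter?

Enter 6 and two probes. Tiny real variants often barely pass 6, whereas a faint artifact passes 8 through sheer length, so strictness can halve your discoveries while hardly improving precision. Let height do the sorting instead. Among calls averaging beyond ±0.3 in log2 ratio, retain those where a third of the probes hit +0.5 or −0.8, close to true single-copy values. Three-probe calls need two such probes. Then read every profile yourself and confirm what you report. Treat these numbers as provisional until your own small positive controls pass them.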